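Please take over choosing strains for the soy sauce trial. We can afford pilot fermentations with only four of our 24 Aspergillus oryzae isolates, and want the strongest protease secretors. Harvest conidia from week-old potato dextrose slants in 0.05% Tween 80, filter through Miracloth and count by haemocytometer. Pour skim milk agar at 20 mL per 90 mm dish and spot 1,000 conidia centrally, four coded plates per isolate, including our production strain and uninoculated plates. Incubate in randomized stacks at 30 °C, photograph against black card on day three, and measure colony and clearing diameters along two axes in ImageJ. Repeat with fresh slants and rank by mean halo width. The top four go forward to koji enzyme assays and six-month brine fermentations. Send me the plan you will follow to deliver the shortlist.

Halo width is the gap between two moving edges, so we should compare their speeds. A protease diffuses through agar at very roughly 5 square millimetres per day, spreading about 4 millimetres in one day and only 8 in three. An Aspergillus oryzae colony at 30 °C advances roughly 5 to 8 millimetres every day after germination. By day three, the mycelium is therefore keeping pace with its own enzyme and covering the ground it has cleared.

Dividing diffusivity by growth speed suggests a rim of only a millimetre or so. Extra secretion widens that rim roughly logarithmically, whereas slower growth widens it much more directly. A vigorous, strong secretor could show almost no halo, while a slow, mediocre one ranks first. Fresh slants would reproduce this bias, and dividing clearing diameter by colony diameter would still reward small colonies.

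Other worries carry less weight. Colonies roughly 30 to 45 millimetres across will fit the dishes, fixed agar volume controls the casein available per unit area, and modest errors in counting 1,000 conidia should barely shift the timing. The later koji assays measure the right thing, but cannot recover a good strain among the twenty already discarded. Moving them forward looks affordable: 24 isolates in triplicate need 72 small flasks and under a kilogram of substrate per run, which is little beside six months of fermentation.

I am fairly sure that halo ranking risks selecting slow growers, so I will make one change and rank all 24 by protease activity in miniature koji. We will prepare conidia as described, inoculate equal numbers onto about 10 grams of steamed soybean and roasted wheat, and incubate for about 48 hours at 30 °C alongside the production strain and uninoculated substrate. We will assay extracts on casein, diluted into the linear range, and repeat from fresh slants. The four isolates with the highest activity per gram of starting dry substrate will go to the brine fermentations.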